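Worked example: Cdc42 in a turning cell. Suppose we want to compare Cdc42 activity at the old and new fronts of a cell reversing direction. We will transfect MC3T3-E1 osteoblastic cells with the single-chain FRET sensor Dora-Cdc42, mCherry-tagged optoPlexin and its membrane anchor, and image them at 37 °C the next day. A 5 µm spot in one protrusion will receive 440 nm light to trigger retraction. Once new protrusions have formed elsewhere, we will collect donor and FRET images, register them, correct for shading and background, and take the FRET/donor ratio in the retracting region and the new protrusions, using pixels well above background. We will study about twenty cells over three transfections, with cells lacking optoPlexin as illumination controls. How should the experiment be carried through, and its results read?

Thin protrusions and thicker retracting regions will differ in brightness, but a single-chain sensor puts donor and acceptor in the same volume, so thickness cancels in the ratio. A false gradient would need background or registration errors that are appreciable relative to the signal, which your corrections and threshold make unlikely.

The donor excitation light will also activate optoPlexin across the cell. However, you image after the turn, and a pair of exposures lasting roughly a second should finish before much downstream signalling develops. The tags deserve a check too: mCherry is barely excited at 440 nm and is excluded by suitable emission filters, but the anchor should carry no green or yellow fluorophore.

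The plan should work as it stands. Shield cells from blue light, find them by mCherry, illuminate the spot, and follow the turn with red-filtered light. Take one rapid donor and FRET pair, process it as planned, and compare the two regions within each cell, treating the controls identically. I would expect higher ratios in the new protrusions than at the retracting front, and you can read that as higher relative Cdc42 activity. It would show that activity has relocated with the front, though not that Cdc42 initiated the turn.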